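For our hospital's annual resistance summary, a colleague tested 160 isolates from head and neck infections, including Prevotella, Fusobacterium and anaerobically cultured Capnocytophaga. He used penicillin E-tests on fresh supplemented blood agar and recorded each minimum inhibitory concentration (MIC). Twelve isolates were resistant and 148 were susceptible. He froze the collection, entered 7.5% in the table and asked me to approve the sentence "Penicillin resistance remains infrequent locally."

Retest the 148 susceptible isolates by agar dilution before approving that sentence. If that is too many, pick a random sample. Gradient strips can place penicillin MICs too low in these organisms, even on good medium, and may overlook on the order of half the resistance. Include the twelve resistant isolates as well, but remember that they cannot show what was overlooked. Adding a confidence interval would not address the bias either.

For the retest, prepare a doubling series of penicillin spanning the breakpoint in Brucella agar containing 5% sheep blood, hemin and vitamin K. Inoculate about 100,000 colony-forming units per spot, with reference strains in each run. Incubate anaerobically for 48 hours, and extend this only when growth on the drug-free controls is poor. Judge both sets of MICs against the same breakpoint.

Next, compare the methods. At least 90% of paired MICs should lie within one doubling dilution, and at least 90% of isolates should keep their category. Record whether those that switch simply sit on either side of the breakpoint. Then divide the false-susceptible results by the number of reference-resistant isolates, scaling up the misses first if only a sample was retested. This very major error rate should be no more than 3%. Using 160 as the denominator would make a serious failure look minor.

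The table should carry the reference rate. After sampling, estimate it as p + (1 − p)q, with p the confirmed strip-resistant count divided by 160 and q the proportion of retested strip-susceptible isolates found resistant. Do not just double 7.5%. The evidence is limited, supports the direction of the bias better than its size, and suggests that genera differ.

Should agar dilution be unavailable, nitrocefin testing for beta-lactamase offers a cross-check, although negative isolates may still be resistant. He should then give the strip result with its interval and write, "Strips can miss penicillin resistance in these organisms, and susceptible results were not confirmed, so the true frequency may be substantially higher."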